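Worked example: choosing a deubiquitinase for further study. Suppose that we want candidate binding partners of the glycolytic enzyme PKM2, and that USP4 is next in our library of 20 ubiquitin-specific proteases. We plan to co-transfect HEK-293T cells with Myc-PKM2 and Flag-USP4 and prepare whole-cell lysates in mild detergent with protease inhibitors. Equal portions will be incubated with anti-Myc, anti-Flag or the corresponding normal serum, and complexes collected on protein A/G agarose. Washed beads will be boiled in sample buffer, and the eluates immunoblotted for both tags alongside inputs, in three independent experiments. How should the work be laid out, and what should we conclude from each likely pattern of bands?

The first consideration is that two overexpressed, tagged proteins might associate when their endogenous counterparts do not. High concentrations can favor weak binding, and this would matter if the aim were to establish a physiological complex. Here the aim is only to nominate candidates, for which association under these conditions is sufficient. The other 19 proteases also provide a useful comparison, since indiscriminate stickiness should appear across much of the library.

A more practical concern is that boiling releases antibody heavy chain at roughly 50 to 55 kDa, close to Myc-PKM2 at about 60 kDa. This could obscure a weak band, but adequate gel separation and a light-chain-specific secondary or directly conjugated anti-Myc should resolve it. Flag-USP4, at roughly 110 kDa, runs well clear.

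The plan is therefore suitable as it stands. Each blot should carry a few percent of the input, followed by the normal serum and specific antibody precipitates, and be probed for both tags. If each antibody recovers its own target and the partner, with little or none in the serum lanes, USP4 should advance as a candidate PKM2 partner. Reproducible recovery in only one direction is weaker but still useful evidence, because an antibody can disrupt a complex or find its tag masked. Similar bands in the serum and specific lanes indicate background binding and call for preclearing or stronger washes. Good recovery of both baits without their partners means no association was detected, which lowers the priority of USP4 without excluding a transient enzyme-substrate contact. Missing input bands or failed bait recovery make the experiment uninformative. A positive result justifies endogenous co-immunoprecipitation and ubiquitination assays, but does not itself show direct binding or deubiquitination.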